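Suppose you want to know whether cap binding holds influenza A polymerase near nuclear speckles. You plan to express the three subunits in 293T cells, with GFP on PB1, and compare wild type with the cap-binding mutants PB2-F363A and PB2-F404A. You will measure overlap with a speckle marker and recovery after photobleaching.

Establish what each mutant has lost before imaging it. In 293T cells, F363A in at least one influenza A polymerase assembles normally, yet loses most of its RNA polymerase II (Pol II) association and moves about four times faster. Purify complexes through tagged PB1 and blot for PB2 and serine-5-phosphorylated Pol II beside wild-type and mock samples.

F404A resembles wild type in those respects, but retains cap-dependent reporter expression in another strain. Therefore, also run a direct cap-binding assay and a minigenome reporter. Take a mutant into the speckle experiment only if it loses both activities while preserving assembly and Pol II association.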